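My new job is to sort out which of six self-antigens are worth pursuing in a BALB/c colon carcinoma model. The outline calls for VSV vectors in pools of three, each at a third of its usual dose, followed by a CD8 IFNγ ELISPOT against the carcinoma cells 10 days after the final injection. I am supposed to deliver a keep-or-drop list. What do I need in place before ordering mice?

A list drawn up on day 10 could label a slow antigen as an inactive one. With Lcn2 in VSV-IFNβ, in C57BL/6 mice tested against liver tumor cells, the response takes weeks to develop, and a one-third dose can read negative on day 10 but positive on day 30. My strain and tumor differ, so I should check the timing before relying on it.

I'll give one candidate alone at its pooled dose, beside a matched irrelevant vector, and assign cohorts to days 10 and 30. On both dates I'll run 48-hour ELISPOTs against its peptides and the carcinoma cells, subtract unstimulated counts, and compare spots per million CD8 cells with that day's controls. Treatment must start early enough for controls to last, and I'll note deaths because survivors may flatter the result.

If the carcinoma response is already clearly above control on day 10, the early date will do for that candidate. For the rest, I'll order enough mice to decide around day 30 and to retest each negative alone at full dose.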